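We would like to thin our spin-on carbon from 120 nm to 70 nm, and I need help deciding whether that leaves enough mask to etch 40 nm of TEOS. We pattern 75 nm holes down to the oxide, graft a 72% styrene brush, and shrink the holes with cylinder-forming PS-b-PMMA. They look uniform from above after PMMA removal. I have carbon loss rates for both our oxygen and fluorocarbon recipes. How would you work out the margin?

The usual budget adds a brief brush-removal step to the oxide etch, but that can understate the polymer to be cleared by about an order of magnitude. Your brushed oxide may still attract PMMA even though the brushed walls attract PS. In that case, PMMA lines the bottom, and the PS tethered to it forms a thick plug beneath the cylinder. Clearing it costs mask.

Check both materials, with and without brush, using annealed lamellar PS-b-PMMA films 1.25 periods thick. If brushed TEOS forms holes like bare oxide while brushed carbon forms islands, expect the plug.

Next, build a 70 nm carbon sample and measure its residue by cross-sectional TEM after development. A value from the taller template may not carry over.

Set the directional oxygen time to residue thickness divided by in-hole rate, plus overetch. Multiply that time and the fluorocarbon time by their respective carbon loss rates, and subtract both losses from 70 nm. Repeat the budget for the PS around the opening, since it defines the small diameter. Accept the thinner stack only if both survive and the stripped oxide shows open, correctly sized holes.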